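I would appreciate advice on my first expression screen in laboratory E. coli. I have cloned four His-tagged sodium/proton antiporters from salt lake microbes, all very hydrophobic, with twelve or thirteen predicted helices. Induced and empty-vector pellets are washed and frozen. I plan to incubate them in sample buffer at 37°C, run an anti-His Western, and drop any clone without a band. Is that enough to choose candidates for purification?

Add a room-temperature lane for every clone on that first blot. Although 37°C is the standard alternative to boiling, it can hide one very hydrophobic protein while others look fine. Aggregation is the suspected cause. Reports are too few to say how common this is, but you could discard a working clone.

1. Break the cells in the cold and treat with DNase I before adding detergent, to prevent viscous samples.
2. Double the volume with room-temperature 2× Laemmli, ending at 2% SDS and 5% β-mercaptoethanol.
3. Make two aliquots straight away. Allow about 45 minutes, one at room temperature and one at 37°C.
4. Load matched amounts, including empty-vector samples from both treatments, and take a long exposure.
5. Pick the temperature separately for each antiporter, according to its clearest specific band.

Bands may run about 20–25% below the calculated mass. For a double-sized band, heat a spare aliquot to 80–85°C. Its disappearance with the monomer remaining suggests a dimer. Investigate extraction, transfer or the construct only when room temperature also gives nothing.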